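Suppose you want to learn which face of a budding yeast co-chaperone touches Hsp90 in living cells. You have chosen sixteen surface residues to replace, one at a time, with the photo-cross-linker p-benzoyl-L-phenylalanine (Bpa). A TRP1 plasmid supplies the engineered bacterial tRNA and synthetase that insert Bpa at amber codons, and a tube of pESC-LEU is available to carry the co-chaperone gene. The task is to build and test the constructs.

Begin by repairing the vector. The LEU2 marker region of pESC-LEU includes a leucine tRNA gene, tRNA3-Leu, that is reported to greatly reduce Bpa incorporation. Cloning straight into the stock vector risks weak cross-links and missed contacts, whereas one early repair passes to all sixteen mutants.

1. Locate the tRNA gene in the sequence, since the map may omit it. It starts 463 nucleotides upstream of the LEU2 start codon. Inspect this region in any other LEU2 vector too.
2. Confirm that HpaI and SfoI cut only within the tRNA gene. Digest with both, purify the backbone, and religate its blunt ends. If the sites are unsuitable, delete the gene by inverse PCR, sparing the LEU2 promoter.
3. Sequence the junction and verify that the plasmid supports growth without leucine.
4. Replace the galactose promoters with the co-chaperone gene under its own promoter. Add a C-terminal triple FLAG tag followed by a non-amber stop codon.
5. Introduce one amber codon per construct, keeping the parent as a control. Make only a few at first, including a known contact position.
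6. Compare full-length protein from cells grown with and without 0.5 mM Bpa. Substantial signal without Bpa indicates readthrough, so complementation alone cannot prove incorporation.
7. Irradiate cells on ice at 365 nm, delivering about 54 kJ per square meter over 15 minutes. The known contact should give a shifted band requiring both Bpa and light.
8. Complete the panel once that control succeeds. Bpa reaches only about 3 angstroms, so a negative site may still lie near the interface.

The evidence for interference is qualitative and limited to one multicopy vector. The mechanism is unknown, although extra leucine tRNA might misread amber codons or hinder the engineered tRNA. You can measure the effect by testing one amber construct on both stock and repaired backbones.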